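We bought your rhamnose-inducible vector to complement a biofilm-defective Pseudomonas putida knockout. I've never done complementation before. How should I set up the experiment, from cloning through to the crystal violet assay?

Clone the gene, induce it in the knockout, and compare biofilm with both wild type and knockout carrying empty vector. First check on the map that the vector replicates in Pseudomonas, carries rhaS and rhaR, and has a marker your knockout lacks.

Amplify the full coding sequence with a proofreading polymerase, adding a ribosome binding site if the vector has none. Clone in E. coli and sequence the plasmid. Wash overnight P. putida cells three times in 300 mM sucrose, electroporate about 100 ng at 2.5 kV in a 2 mm cuvette, recover for two hours at 30 °C and select (typically 50 µg/mL kanamycin, if that's your marker). Keep three transformants.

Dilute overnight cultures to OD600 0.05 and add 150 µL per well to a 96-well plate, testing all strains at 0, 0.1, 1 and 5 mM L-rhamnose. Include medium blanks and six replicate wells, and fill the edge wells with water. Incubate statically at 30 °C, with separate plates for 4, 8 and 24 hours, because P. putida biofilms often disperse by morning.

Read OD600, rinse gently, and stain with 180 µL of 0.1% crystal violet for 15 minutes. Rinse three times, dry, dissolve in 200 µL of 30% acetic acid and read at 590 nm. Repeat on three days.

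Success is biofilm returning towards wild type while the empty-vector knockout stays defective at the same rhamnose concentration. That rules out rescue by the sugar itself, which may not occur in P. putida but is worth excluding if your gene affects sugar or polysaccharide metabolism. If biofilm doesn't return, try the native promoter, or include downstream genes if yours is in an operon.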